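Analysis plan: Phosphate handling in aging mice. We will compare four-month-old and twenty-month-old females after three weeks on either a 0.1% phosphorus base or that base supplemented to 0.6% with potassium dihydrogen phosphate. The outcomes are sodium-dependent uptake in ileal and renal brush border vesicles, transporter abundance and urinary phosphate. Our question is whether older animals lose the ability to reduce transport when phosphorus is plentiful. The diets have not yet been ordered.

Before ordering, we will revise the supplement. A dihydrogen salt adds acid along with phosphate, so an age difference in handling acid could masquerade as impaired phosphate adaptation. A chloride salt control would leave this unresolved.

The main 0.6% diet will start with 18.9 g K2HPO4 and 8.1 g NaH2PO4 per kilogram. The supplier will adjust it and the base to pH 7.2, verified in identically made water slurries, and equalize sodium and potassium. We will assess metabolic acid load through bicarbonate and urine pH at each age.

All mice will share feeding and sampling schedules, with intake recorded. Reduced renal uptake and increased excretion in young mice will validate the challenge. We will test the age-by-diet interaction on measured uptake, treating abundance as secondary.

Evidence that acidity alters intestinal adaptation is sparse and inconsistent, and may not extend to mice. We will check by including the original formulation, with cations controlled, at both ages. An increase seen only on that diet will be attributed to formulation, and one shared with the blend will support phosphate.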